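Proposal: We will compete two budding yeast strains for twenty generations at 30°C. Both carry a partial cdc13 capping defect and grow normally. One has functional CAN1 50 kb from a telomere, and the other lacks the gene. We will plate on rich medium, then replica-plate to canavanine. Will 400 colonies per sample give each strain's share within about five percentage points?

Review: Normal growth summarizes many cells, and a summary can conceal a large change in one component. A worm's total bending, for instance, can stay level while undulation rises and turning falls. In a healthy-looking capping mutant, some cells carry hypermutable single-stranded DNA reaching past 70 kb. Mutation can rise about fourfold at your marker's position, returning to baseline around 90 kb.

That matters when rare mutants are what you count. Your colonies, however, arise without selection. Even at four times its usual rate, CAN1 mutation will mislabel far fewer than one colony in a thousand, which cannot disturb an answer wanted within five points.

Ordinary binomial sampling therefore applies. With 400 colonies, the 95% margin is about five points at its widest. Proceed as written.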